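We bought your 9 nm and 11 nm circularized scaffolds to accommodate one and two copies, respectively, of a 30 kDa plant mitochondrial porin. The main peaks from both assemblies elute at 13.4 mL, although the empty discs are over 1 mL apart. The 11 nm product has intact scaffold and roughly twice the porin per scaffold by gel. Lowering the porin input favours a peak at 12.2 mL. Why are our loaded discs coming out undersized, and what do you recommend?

Most likely, your 11 nm assembly has worked and the discs contain two porins. Circularization fixes the belt's length, but does not hold it open. Two barrels, each about 5 nm wide, span the roughly 9 nm interior and displace much of the lipid. This probably leaves a compact oval that can elute alongside your 9 nm discs. The 12.2 mL peak would then be wider, lipid-filled discs with one porin or none.

We recommend keeping the peaks separate and counting pores in cryo-EM class averages, although negative stain can often show them too. Cross-check by calibrated gel across 0.25 mL fractions: copies per disc are twice the molar ratio of porin to scaffold. Include the 9 nm product, since those discs can shrink around one barrel until almost no lipid remains, which may alter its conformation.

The second possibility is that the porin interacts with the column, delaying discs with two copies most. Reinject some of your existing peak in 500 mM NaCl, which takes only an hour or so. If it moves earlier relative to empty discs, keep the higher salt or change resin.

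Less likely, the particles contain one porin and one scaffold rather than two of each, which would give the same gel ratio. Mass photometry or SEC-MALS can test this, but total mass may not distinguish normal discs with one and two porins, because displaced lipid offsets the added protein. If you find single porins in the late 11 nm peak, reassemble with more lipid and slower detergent removal.

Extra lipid is unlikely to expand discs this crowded, but if you cut it sharply, hold porin and scaffold constant and try 1, 1.5 and 2 times your current amount. Keep cholate at about twice the lipid molarity, add the Bio-Beads in portions, and run an empty control. Recheck the gel ratio, since extra empty discs could mimic success, and back off if material appears in the void.

If the discs prove to be homogeneous with two porins, you may be able to use them as they are, as late elution alone is no reason to reject them. If your experiment needs a substantial bilayer around both barrels, move to a scaffold of about 15 nm and recheck the copy number.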